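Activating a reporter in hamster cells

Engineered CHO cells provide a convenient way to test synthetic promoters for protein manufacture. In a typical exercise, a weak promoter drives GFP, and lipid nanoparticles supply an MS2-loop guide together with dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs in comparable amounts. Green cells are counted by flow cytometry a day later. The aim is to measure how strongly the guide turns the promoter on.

Fluorescence alone cannot answer this, because surplus MPH can activate transcription without being targeted. Begin with far less, using dCas9-VP64, MPH and guide at 0.8 : 0.00625 : 1 by mass. This ratio comes from other cells and needs checking. With separately packaged RNAs, vary only the middle term, from 1 to 0.001 and zero, and include a scrambled MS2-loop guide throughout. The guide's effect is the targeting percentage minus the scrambled percentage. Work at the lowest MPH input that nearly maximises this effect while scrambled cultures remain about as dark as untreated ones.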